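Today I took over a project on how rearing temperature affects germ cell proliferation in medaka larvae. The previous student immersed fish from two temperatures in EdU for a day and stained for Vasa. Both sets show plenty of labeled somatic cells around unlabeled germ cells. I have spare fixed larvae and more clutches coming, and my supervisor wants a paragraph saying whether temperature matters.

I cannot infer equal proliferation from two zeros yet. In larval zebrafish, germ cells can increase in number while an EdU bath labels only the surrounding soma. Findings vary between labs, and I do not know whether medaka behave likewise. Still, my somatic signal cannot settle the question.

First I will count germ cells in normally reared fish every two days and give EdU during an interval when numbers rise. Good germline labeling would support the assay. Blank germ cells would show that it fails.

Meanwhile, I will stain the spares for Vasa and phospho-histone H3, avoiding uptake altogether. I am tempted to dismiss that marker as sparse, but tyramide amplification and scoring signal across the whole nucleus can make positives common in zebrafish. For medaka, I must titrate digestion, antibody and tyramide time against a no-primary control, then keep them fixed.

My readout will be the percentage of each gonad's germ cells that are positive. Since temperature shifts development, I will match stages carefully and confirm any difference with later counts.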